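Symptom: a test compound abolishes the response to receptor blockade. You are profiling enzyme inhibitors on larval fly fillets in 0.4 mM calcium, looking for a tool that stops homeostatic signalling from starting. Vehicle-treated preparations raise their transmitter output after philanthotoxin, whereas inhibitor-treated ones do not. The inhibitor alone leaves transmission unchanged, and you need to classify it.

The bath holds roughly a quarter of physiological calcium. There, potentiation can be triggered yet stay invisible, despite normal baseline transmission. This is known from a few genetic manipulations, so check your compound. Rerun vehicle and inhibitor, each with and without philanthotoxin, under voltage clamp at 1.5 mM calcium and unchanged magnesium. Compare quantal content (mean evoked divided by mean miniature amplitude). If compensation reappears, incubate at 0.3 mM and record immediately after raising calcium to 1.5 mM, keeping the inhibitor present. Full compensation then argues against a block of induction.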